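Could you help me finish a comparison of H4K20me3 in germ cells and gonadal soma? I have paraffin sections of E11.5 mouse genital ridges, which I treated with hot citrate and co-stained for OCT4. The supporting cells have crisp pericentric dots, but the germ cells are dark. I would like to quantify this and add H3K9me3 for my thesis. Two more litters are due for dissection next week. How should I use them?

Use them to test whether those dark cells really lack the mark. At this stage, routine fixation can hide H4K20me3 in germ cells while sparing the soma, and citrate alone does not prevent it. The remedy is additional fixation.

1. Fix one litter's ridges for three hours in ice-cold 4% paraformaldehyde and cut cryosections, because H3K9me3 stains unreliably in wax.
2. Wash thawed slides in PBS, then **post-fix for 30 minutes at 37 °C**. I would use 4% paraformaldehyde. Include a slide given ten minutes at room temperature to reveal fixation dependence.
3. Rinse, block, and stain for each mark with OCT4 overnight at 4 °C. Leave out heat retrieval.
4. Dissociate the other litter's ridges fresh for nuclear spreads. Dry the cells slowly on slides with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2, and stain.
5. Compare mean intensities in whole nuclei and DAPI-dense regions at identical settings.

Expect H4K20me3 to be clearly weaker but present, and H3K9me3 to be somewhat reduced. Write "lost" only if post-fixed sections and spreads both support it.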